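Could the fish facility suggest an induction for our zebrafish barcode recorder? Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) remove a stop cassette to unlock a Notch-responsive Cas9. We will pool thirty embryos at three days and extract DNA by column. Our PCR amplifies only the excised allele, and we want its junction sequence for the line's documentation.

This resembles jobs in which a switch reaches only part of a population. That causes trouble when untouched members enter the measurement and weaken it. In barcode recording, cells that stay locked contribute unedited barcodes, so one shock, or even three spaced ones, understates signalling. People then need an early shock plus sixteen thermocycler pulses to raise editing from about a fifth to four fifths.

Your locked cells, however, give no PCR product, and the junction reads the same whether a minority or a majority of cells carry it. An ordinary single shock will do. Heat the embryos at 37°C for 35 minutes at 8 hours post-fertilization, then incubate overnight in 10 µM 4-OHT at 28.5°C. Wash, raise to three days, and amplify and sequence the junction as planned.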